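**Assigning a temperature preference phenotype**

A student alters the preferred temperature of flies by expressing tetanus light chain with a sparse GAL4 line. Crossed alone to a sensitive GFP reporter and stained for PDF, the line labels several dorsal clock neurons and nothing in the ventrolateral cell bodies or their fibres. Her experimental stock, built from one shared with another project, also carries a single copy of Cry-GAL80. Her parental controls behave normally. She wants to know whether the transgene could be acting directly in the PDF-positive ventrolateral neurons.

She can exclude those neurons on the ordinary grounds that her driver does not label them. Caution is needed when a driver is strongly active in a cell and GAL80 is trusted to switch it off. One copy of Cry-GAL80 can then leave expression intact, even in a neuron containing CRY. Here the driver shows no activity in PDF neurons before any repressor is added, so there is nothing to escape repression. She should compare the experimental flies with their controls as usual and attribute the phenotype to expression outside the PDF neurons.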